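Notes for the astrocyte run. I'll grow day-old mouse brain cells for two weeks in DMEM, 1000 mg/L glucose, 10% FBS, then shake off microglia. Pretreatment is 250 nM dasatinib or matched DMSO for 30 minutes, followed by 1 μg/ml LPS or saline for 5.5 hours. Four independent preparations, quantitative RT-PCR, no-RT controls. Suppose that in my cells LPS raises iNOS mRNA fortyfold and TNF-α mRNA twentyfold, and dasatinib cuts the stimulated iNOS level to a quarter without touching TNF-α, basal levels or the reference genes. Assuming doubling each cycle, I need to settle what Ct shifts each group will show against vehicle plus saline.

The comparative Ct method works best on transcripts that are measurable in every sample, against references that stay constant. You have stipulated stable references and doubling each cycle, so the remaining question is whether resting astrocytes give you a measurable baseline. Basal iNOS can be scarce, and if its Ct lands beyond roughly 35, shifts against that group will be noisy. With ordinary cDNA input this is more likely to cost precision than to change the expected values, and the comparison between your two LPS groups doesn't depend on it.

The method also treats each sample as one population, whereas shaken cultures retain some microglia, which can contribute disproportionately to both transcripts. That matters for attributing the response to astrocytes, but your fold changes already describe the culture as a whole, so the arithmetic is unaffected.

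Each shift is minus the base-2 logarithm of the fold change. Against vehicle plus saline, dasatinib plus saline should show no shift for either gene. Vehicle plus LPS should bring iNOS up about 5.3 cycles earlier and TNF-α about 4.3 cycles earlier. Dasatinib plus LPS leaves iNOS at tenfold over baseline, so it should come up about 3.3 cycles earlier, which is 2.0 cycles later than with LPS alone, while TNF-α remains 4.3 cycles earlier. The reference genes shouldn't move, so your ΔΔCt values, in that group order, are 0, −5.3 and −3.3 for iNOS, and 0, −4.3 and −4.3 for TNF-α.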